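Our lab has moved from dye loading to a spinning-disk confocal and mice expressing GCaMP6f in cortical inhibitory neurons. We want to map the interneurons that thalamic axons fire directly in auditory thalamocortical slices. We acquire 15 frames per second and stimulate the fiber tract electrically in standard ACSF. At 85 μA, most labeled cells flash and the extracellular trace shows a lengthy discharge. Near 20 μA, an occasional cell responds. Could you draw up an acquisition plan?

Your new microscope and indicator leave the circuit's behavior as it was. The lengthy discharge is probably an UP state, a recurrent burst whose spikes your camera cannot separate from direct ones. Such bursts often take less current than short-latency spiking, so working near 20 μA would probably miss many of your interneurons. Keep the stimulus strong and use the bath to stop the bursts.

1. Place the field of view where the early layer 4 field response is greatest. Then leave an electrode in layer 5 and watch the 0.5–3 kHz band for sustained activity.

2. Compare burst and spike thresholds over a range of currents, since their usual order is only thinly supported. If dependable pulse-locked spikes come well before bursts, standard ACSF may be enough.

3. Otherwise, find a current at which four pulses at 40 Hz elicit UP states on successive trials, typically 50–100 μA. Record reference movies.

4. Change to high-divalent ACSF made with 4 mM CaCl₂ and 4.2 mM MgCl₂ and lacking phosphate and sulfate. An alternative is 40 μM APV.

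5. Repeat the same stimulus. This is the decisive check, because UP states must be gone and the early field potential must match its earlier size. If bursts remain, try less current in both baths.

6. Acquire the map in the suppressing solution. Average nine or more trials free of UP states, taking ΔF/F above three baseline standard deviations over about 130 ms as your starting criterion.

7. Calibrate that criterion against cell-attached recordings. The window holds only two of your frames, and GCaMP6f can miss single spikes, especially in fast-spiking cells.

8. Return to standard ACSF and verify that the reference response comes back.

9. Patch several responders, seeking latencies shorter than 10 ms and jitter of less than 1 ms. Finally, apply CNQX with APV to reveal any firing that does not depend on excitatory synapses.

Report that some targets may be missing, because high divalents raise spike threshold and APV reduces summation.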